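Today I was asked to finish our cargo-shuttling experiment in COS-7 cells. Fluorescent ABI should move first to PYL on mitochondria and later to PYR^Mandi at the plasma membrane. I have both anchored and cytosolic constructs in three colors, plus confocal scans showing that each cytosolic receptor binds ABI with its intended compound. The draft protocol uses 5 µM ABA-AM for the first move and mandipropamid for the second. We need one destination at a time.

The 5 µM ABA-AM stands out, because PYR^Mandi is a modified ABA receptor. It probably retains some affinity, so a little cargo could reach the membrane early despite competition from PYL. I don't expect mandipropamid to activate PYL.

Our intended-pair results cannot reveal this. I'll test both compounds against both cytosolic receptors by raster spectral image correlation spectroscopy, keeping cells whose intensities agree within threefold. For each pair, I'll divide the cross-correlation amplitude by each autocorrelation amplitude and take the larger ratio, scaling it between that day's unlinked and tandem controls. A sensible diffusion fit identifies weak binding, while unfittable noise gets zero.

The essential step is lowering ABA-AM. Around 200 nM should leave less than 10% leak and still recruit within about ten minutes. The evidence is modest, so I'll check both outcomes.

Then I'll measure colocalization with both anchors before and after each addition: 200 nM ABA-AM, 20 µM of the antagonist PANMe to release ABI, and finally 200 nM mandipropamid.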